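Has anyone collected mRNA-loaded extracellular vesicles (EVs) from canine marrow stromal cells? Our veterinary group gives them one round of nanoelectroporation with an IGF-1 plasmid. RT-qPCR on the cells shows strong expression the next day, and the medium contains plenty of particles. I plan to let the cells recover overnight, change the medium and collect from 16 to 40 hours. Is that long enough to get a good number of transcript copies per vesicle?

Your start time matters more than the duration, because that medium change may discard your best vesicles. After nanoelectroporation, EV mRNA can peak alongside cellular mRNA at about 8 hours and then drop quickly. Particle release peaks later, near 12 hours, and the cells can stay full of transcript well into the next day. Neither of your readings shows that loading is still happening.

Run a time course before choosing.

1. Set up plasmid-porated, buffer-porated and untreated cultures. Poration alone raises particle release, so you need both controls.
2. Starting from the pulse, collect and replace all the medium every 4 hours until 32 hours. Keep every fraction, especially the early ones.
3. Isolate small EVs by size exclusion, since they tend to carry most of the full-length transcript. Count the total particles, N, in each fraction.
4. Extract the RNA, treat it with DNase and measure total IGF-1 copies, M, against a synthetic mRNA standard curve. Include reactions without reverse transcriptase to distinguish an early peak from plasmid carryover.
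5. Calculate M/N for each interval. For each possible stopping time, sum from zero to get yield, ΣM, and pooled loading, ΣM/ΣN.
6. Stop where further fractions bring many particles but few copies.
7. Confirm that the pool contains full-length mRNA and makes recipient cells produce IGF-1.

Pencil in 0–16 hours, and test stopping at 8–12 hours since you care about copies per vesicle. Those times rest on limited evidence from human adipose-derived stem cells on one device, so let your canine measurements decide.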